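One disulfide, far from the binding site, can make a small engineered helical protein grip its target much more tightly. What strikes me in this reading is that the parent may already be heat-stable. Possibly its helices are folded but misaligned. Either way, stability doesn't certify binding.

I've also been reading about fly larvae that make too little moulting hormone. Cholesterol can buy them one moult, probably through surviving enzyme activity, while the whole pathway remains weak. Scoring that moult as rescue misplaces the defect. Both mistakes accept a partial qualification as proof of the full ability.

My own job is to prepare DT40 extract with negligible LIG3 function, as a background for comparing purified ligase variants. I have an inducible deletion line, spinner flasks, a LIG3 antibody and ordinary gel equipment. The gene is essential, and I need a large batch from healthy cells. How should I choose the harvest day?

The antibody is tempting, but detection is another partial qualification, which can hold after function has gone. A band tells me no more about catalysis than a melting curve does about affinity, or one moult about reaching adulthood. In these cells, ligation can collapse by days 2 to 3 with the band persisting. If I waited it out, I'd lose my batch to apoptosis from about day 4. I can't borrow a mechanism from my reading, as this one is unknown. Reports from other labs conflict, too, so I'll check on a small scale.

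I'll score apoptosis daily and incubate 0.5 to 2 µg of whole-cell extract with 50 ng of cohesive-ended plasmid for an hour at 25°C. No immunoprecipitation is needed, since LIG3 dominates this reaction, whatever LIG1 and LIG4 contribute in living cells. I'll harvest before apoptosis rises, probably on day 3, once even 5 µg is inactive and about 5 ng of purified LIG3 restores joining.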